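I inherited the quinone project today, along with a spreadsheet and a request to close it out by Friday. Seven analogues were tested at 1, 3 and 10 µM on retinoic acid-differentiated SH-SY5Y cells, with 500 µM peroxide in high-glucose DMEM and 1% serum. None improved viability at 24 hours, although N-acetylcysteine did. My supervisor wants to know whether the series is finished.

I can't answer that yet, because every plate used low-serum DMEM, which can keep real protection from showing. I'm tempted to lean on the N-acetylcysteine result, but it would look good either way.

What I need most is a Neurobasal arm. After six days in 10 µM retinoic acid, I'll give half the wells phenol red-free Neurobasal-A, 0.4% antioxidant-free B27 and antibiotics, without serum, and treat the next day. I don't need compound pretreatment yet.

I shouldn't copy the peroxide dose, which could do about double the damage there. I'll match injury and check analogue toxicity in both media, then fill the concentration gaps for a 24-hour co-treatment.

I'll collect WST-1, LDH and cell-free readings, work out 100 × (analogue with peroxide − peroxide alone) / (vehicle − peroxide alone) with confidence intervals, and test the analogue-by-medium interaction.

My only precedent is carnosic acid, so I'll include it at 5 µM beside 1 mM N-acetylcysteine. If it fails in Neurobasal, I'll question its stock and the injury level. Friday's note will say that no protection was detected in DMEM at this injury level, with a retest pending.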